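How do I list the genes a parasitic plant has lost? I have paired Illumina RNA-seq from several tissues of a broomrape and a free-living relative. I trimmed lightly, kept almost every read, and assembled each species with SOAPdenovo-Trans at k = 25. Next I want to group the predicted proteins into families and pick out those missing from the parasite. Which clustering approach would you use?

Best answer: OrthoFinder will do the grouping, but rebuild the assemblies first. With lightly trimmed reads, SOAPdenovo-Trans at k = 25 can miss around half the conserved genes it would otherwise find, and those gaps would look like losses. Keeping nearly every read suits Trinity and Trans-ABySS, where it slightly improves completeness, and switching to either is a sound default.

If you stay with SOAPdenovo-Trans, put both species' raw reads through Rcorrector. Then run Trimmomatic with adapter clipping followed by SLIDINGWINDOW:4:15 MINLEN:30. Correction does not replace that trim, and losing nearly a quarter of the reads is no reason to relax it. Try k = 21 and multiple k-mers alongside Trinity, since on strictly filtered reads these can equal or surpass its completeness.

Q15 is not a proven optimum, so compare your old and new assemblies for BUSCO recovery, complete open reading frames and reads mapping back. Cluster proteins from the best ones. Even then, an absent transcript may simply be unexpressed, so confirm candidate losses in genomic DNA.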